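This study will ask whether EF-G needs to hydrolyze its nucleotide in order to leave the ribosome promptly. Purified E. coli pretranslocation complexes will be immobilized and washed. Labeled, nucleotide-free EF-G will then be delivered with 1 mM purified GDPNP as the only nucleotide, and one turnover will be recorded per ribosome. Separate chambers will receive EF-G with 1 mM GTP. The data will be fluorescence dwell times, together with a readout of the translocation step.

The primary analysis will compare the time from the step to EF-G release in the GDPNP chambers with that in the GTP chambers. Visits without a step will be tabulated separately, since they stay short and would dilute the long-lived population. Lifetimes will be estimated by maximum likelihood, with truncated events treated as censored. We will measure the bleaching lifetime under the same illumination and, if dwells approach it, first try dimming the laser.

Stall lifetimes need extra care when EF-G encounters GDPNP and GTP together. In such mixtures, a larger analog share can lengthen stalls severalfold, probably because escape involves exchanging the analog for GTP, and a second ratio is needed before a lifetime is called intrinsic. Our analog chambers contain no GTP and cover a single turnover, so rescue by GTP cannot occur.

We will therefore run no ratio series. We will report the lifetime at 1 mM GDPNP without GTP, and interpret delayed release in the usual way, as the result of blocked hydrolysis.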